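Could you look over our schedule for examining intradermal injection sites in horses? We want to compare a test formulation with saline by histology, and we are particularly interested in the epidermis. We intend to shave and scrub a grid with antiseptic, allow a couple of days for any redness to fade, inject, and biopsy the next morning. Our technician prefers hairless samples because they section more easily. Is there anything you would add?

I would move the shave. Redness can fade while microscopic ulcers and inflammation persist, so your schedule risks damaging the epidermis at every site, including controls, and hiding the effect you want to measure.

Clip gently before injecting, then shave immediately before biopsy. Your technician still gets hairless tissue, and inflammation has little time to develop. Try this on pilot biopsies, because it remains untested and the scrub's own contribution is unknown.

Treat all injection sites alike, down to the local anaesthetic. Take prepared, uninjected skin and untouched skin as well, and give some horses vehicle alone, since systemic responses can affect saline sites.

Have the epidermis and both dermal layers scored separately on coded slides. For finer discrimination, stain for calprotectin and compare, within each horse, mean myeloid counts from five random fields per dermal layer. Leave out epidermis and hair sheaths, which take up the stain.

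Hold the formulation responsible only for ulcers beyond those in prepared controls. If those controls are ulcerated, equal scores cannot show that it spares the epidermis.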